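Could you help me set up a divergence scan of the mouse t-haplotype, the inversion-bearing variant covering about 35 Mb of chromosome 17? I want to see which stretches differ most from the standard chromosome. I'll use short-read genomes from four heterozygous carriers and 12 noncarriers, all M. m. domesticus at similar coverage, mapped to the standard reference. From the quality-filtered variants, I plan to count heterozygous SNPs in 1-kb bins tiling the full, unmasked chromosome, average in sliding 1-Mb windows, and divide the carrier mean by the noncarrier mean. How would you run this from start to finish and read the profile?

If this scan gave a wrong answer despite matched coverage and good variant quality, the likeliest hidden step would be mapping. Reads from diverged duplicates can collapse onto one reference position and produce convincing heterozygous calls. Duplicates shared by all mice raise both groups' counts, but t-specific copies would inflate carriers alone.

The scale limits that explanation. As rough estimates, ordinary domesticus heterozygosity is one or two SNPs per kb, while an old, recombination-suppressed haplotype could differ by five to ten. Faking that excess across 35 Mb would require over a hundred thousand false sites, widely distributed. Collapsed copies could create individual peaks, but are unlikely to generate the broad elevation, and would reveal themselves through excess depth and skewed allele balance.

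A wrong ranking could also trace back to the denominator. Low noncarrier diversity raises the ratio, whereas the highly polymorphic MHC can lower it despite substantial divergence. Averaging 12 mice over 1 Mb damps chance fluctuations, assuming they are outbred, and plotting both means exposes the remainder.

The scan can proceed as planned. Map all samples identically, mark PCR duplicates, call variants jointly and apply uniform filters. Count heterozygous SNPs per mouse in each 1-kb bin, treating uncovered bins as missing, then average over 1-Mb windows, stepping perhaps 100 kb. Plot the ratio alongside both group means and normalised depth, and recheck leading peaks after excluding bins with abnormal coverage. The expected profile is near one outside the haplotype and severalfold higher, though uneven, across it. Broad peaks shared by carriers, with normal depth and a high absolute count, mark the most diverged stretches. Troughs where carrier counts fall towards background suggest more recent exchange with standard chromosomes or younger recombination suppression, while a long drop in one carrier suggests a partial haplotype.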